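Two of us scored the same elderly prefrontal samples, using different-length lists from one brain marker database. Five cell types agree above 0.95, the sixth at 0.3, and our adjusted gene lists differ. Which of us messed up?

Probably neither of you. Five scores agreeing above 0.95 suggests that both pipelines work and the sixth has weak markers. My bet is oligodendrocyte precursors (OPCs), whose markers, at least in BRETIGEA, barely correlate with each other in aged cortex. Scores are often the markers' first principal component, so without a strong common signal, changing list length can make them track something else.

1. Run the same list through both pipelines. Matching scores confirm that the lists are responsible. Otherwise, compare gene mapping, filtering and scaling.
2. Calculate the median pairwise correlation across samples among each type's top 100 markers. Roughly, 0.4 or above is usable, while values near 0.1 argue for exclusion. Checking a score against its own markers is circular.
3. Rescore 100 times with 50 random markers from each type's top 500 (25 of 250 for OPCs), and correlate the runs. Nested lists share genes and exaggerate stability.
4. Correlate both original versions of the sixth score with the other cell scores, RIN, batch and diagnosis. A score that picks up RNA quality or disease can change your results considerably.

If the markers barely correlate and the score is unstable, drop it, adjust for the five reliable types, and report the six-type model as a sensitivity analysis. If that cell type is central to your question, use a short list verified in aged cortex single-nucleus data, ideally backed by staining.

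Agree on the markers before looking at the new hits, then compare fold changes, since even near-identical models move borderline genes across an FDR cutoff.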